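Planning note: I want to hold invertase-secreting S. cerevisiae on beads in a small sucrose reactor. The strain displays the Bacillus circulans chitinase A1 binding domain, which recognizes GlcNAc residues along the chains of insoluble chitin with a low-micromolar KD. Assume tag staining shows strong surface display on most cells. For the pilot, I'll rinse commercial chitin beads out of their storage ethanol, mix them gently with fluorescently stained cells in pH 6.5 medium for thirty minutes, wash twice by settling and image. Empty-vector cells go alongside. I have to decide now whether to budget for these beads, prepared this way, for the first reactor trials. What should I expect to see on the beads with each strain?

Your domain binds insoluble chitin, and the beads offer that in abundance. A low-micromolar affinity is modest for one molecule, but a strongly displaying cell can make many contacts at once, so attachment should survive two gentle washes. Rinsing removes the ethanol, pH 6.5 is reasonable for binding, and neither sucrose nor its hydrolysis products should compete appreciably.

The complication is that yeast makes chitin too, so the domain could bind its own cell wall or a neighbor's, and tag staining wouldn't tell you whether it was occupied. However, chitin is a small fraction of the wall, concentrated at bud necks and scars and otherwise largely beneath the outer mannoprotein layer. A tethered domain has limited reach. I would expect most copies to remain free, with perhaps some clumping at scars, and I see little reason for that to prevent capture.

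Clumping could still flatter the comparison, because aggregates of the display strain would settle with the beads while single control cells were poured away. Your images should distinguish those outcomes, since attached cells will follow the bead surface and loose clumps will lie between beads. Ordinary stickiness and trapping should affect both strains similarly, so the empty vector covers them.

The stain is another difference, this time between the pilot and the reactor. Calcofluor white or wheat germ agglutinin could label the beads and occupy the chitin you want the cells to bind. A dye held inside the cell avoids both problems.

I expect the display strain to give beads studded with many fluorescent cells, probably in patches with a few small clusters, and the empty-vector strain to leave beads mostly bare. Cells should sit mainly on the outside. Growth and stirring may cause shedding later, but that is something for the first reactor trials to measure.

I would budget for these beads, prepared as you describe, with the single precaution of using a cytoplasmic stain. I am fairly confident you will see a clear difference between the strains, and less sure how dense the coverage will be.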